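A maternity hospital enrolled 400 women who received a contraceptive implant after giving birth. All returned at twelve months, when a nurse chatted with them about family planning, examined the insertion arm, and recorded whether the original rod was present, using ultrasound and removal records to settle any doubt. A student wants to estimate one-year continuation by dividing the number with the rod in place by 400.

**Question 1. When would you suspect that a count of implant users was too low?**

Suspect it when the count depends on women volunteering their methods. Asking about each method by name can reveal substantial modern use, even doubling implant and injectable reports in some places. Modern gains can rival traditional gains when all methods are counted, and generally exceed them when only the most effective counts. One untested explanation is that an old implant does not feel like something a woman is doing now.

**Question 2. Does that concern apply to this cohort?**

It does not, because the nurse established the outcome by examination. A woman who never mentioned her implant was still counted.

**Question 3. What should the student calculate, and would an interview-only follow-up change anything?**

She should divide the number retaining the rod by 400, as planned, and give a binomial confidence interval. For a later interview-only round, she should pilot prompts for every method and compare spontaneous with prompted answers, because evidence for the effect is mixed and it may not hold locally.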